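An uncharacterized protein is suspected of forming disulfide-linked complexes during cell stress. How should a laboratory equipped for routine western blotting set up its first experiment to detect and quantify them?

Compare stressed and unstressed cells on nonreducing and reducing westerns, blocking free thiols before lysis so that disulfides cannot form in the extract.

Using three independent cultures, rinse cells in cold PBS containing 20 mM fresh N-ethylmaleimide, then lyse in SDS buffer near pH 7 with 40 mM. Split each lysate, add 100 mM DTT to half, and heat at 70°C for ten minutes. Run about 20 micrograms per lane on a gradient gel, keeping the sets well apart because DTT diffuses. Diamide-treated cells provide a useful oxidation control.

Slower bands that increase with stress and collapse with DTT indicate disulfide-linked complexes. Quantify them as a fraction of total lane signal on unsaturated images. If monomer disappears without new bands, suspect poor transfer or a hidden epitope, and try longer wet transfer or another antibody. If the protein is very cysteine-rich and runs entirely as complexes with or without stress, compare the samples across a matched reductant series, since partial reduction may expose a hidden difference.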